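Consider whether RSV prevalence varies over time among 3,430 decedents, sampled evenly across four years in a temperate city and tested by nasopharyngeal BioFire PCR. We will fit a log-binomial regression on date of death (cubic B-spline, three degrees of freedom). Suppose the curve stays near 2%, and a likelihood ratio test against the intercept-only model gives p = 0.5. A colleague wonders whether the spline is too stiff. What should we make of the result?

The test can only detect patterns that the spline can draw. A cubic B-spline with three degrees of freedom, in addition to the intercept, has no interior knots. It is a single cubic polynomial across all four years, with at most one peak and one trough. RSV in a temperate city normally produces an epidemic each winter and nearly disappears in summer, giving about four peaks in this period.

That mismatch is large enough to decide the result. As a rough illustration, prevalence of 6.5% for three months each year and 0.5% for the other nine averages 2%. A cubic would run almost level through those thirteenfold swings, perhaps bending at the ends, and improve little on the intercept. A flat curve and p = 0.5 are thus compatible with both constant prevalence and strong seasonality.

A second concern is that 2% of 3,430 gives only about 69 positives. That limits comparisons between individual years, but would not hide marked seasonality from a suitable model. In the illustration, about 56 positives would fall in the peak quarters, against 17 expected under constant prevalence.

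The colleague is right. The result shows only that no slow, multi-year trend was detected, and RSV prevalence most likely does vary, with seasonal peaks that the model has averaged away. Positivity should be plotted by month, and the model refitted with annual sine and cosine terms or a cyclic spline on day of year, alongside the long-term trend. A likelihood ratio test of those seasonal terms then addresses the question. If the period includes 2020–2022, when RSV seasons were suppressed or shifted, a penalised spline on date with roughly four to six basis functions per year would better accommodate the irregular timing.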